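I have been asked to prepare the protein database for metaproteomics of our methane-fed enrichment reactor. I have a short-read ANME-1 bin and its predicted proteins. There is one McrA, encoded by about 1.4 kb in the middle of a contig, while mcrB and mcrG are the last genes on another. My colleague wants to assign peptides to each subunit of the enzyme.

Before labeling this the operon's McrA, I should consider that some ANME-1 carry an extra, truncated copy. The 1.7 kb version might survive here only as an uncalled stub, invisible in my protein list. I'll search the raw DNA after mcrG against full-length McrA in six frames, then look for XerC/XerD-type integrases around the short gene. Finding both would mean two probable loci, so I would add a full-length reference and mark shared peptides as ambiguous. If too little DNA follows mcrG, I'll leave the count open.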